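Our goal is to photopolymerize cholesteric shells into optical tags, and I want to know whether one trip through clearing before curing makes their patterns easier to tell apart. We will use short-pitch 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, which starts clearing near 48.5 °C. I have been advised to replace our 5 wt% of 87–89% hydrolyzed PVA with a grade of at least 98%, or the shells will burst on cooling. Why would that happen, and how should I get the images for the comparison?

The cause is unsettled, but the advice is right. In your current solution these shells survive heating and burst within seconds of going from isotropic back to cholesteric. In 98% or 99+% hydrolyzed PVA they stay intact, and that dependence on hydrolysis holds for both low and high molar mass.

One possible explanation involves the acetate groups left on partially hydrolyzed PVA. They may mix into the isotropic liquid crystal and get pushed out when order returns, leaving patches of the surface unprotected. Another is that the anchoring changes and the resulting elastic stress breaks the shell. Both lead to the same choice of grade.

For your tags, this determines which patterns are available. High hydrolysis removes most or all of the focal conic domains near clearing, so do not build the identification around them. After cooling you will have reflection color with an irregular texture, and that is the pattern to evaluate.

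1. Make both aqueous phases with 5 wt% PVA dissolved in hot water, choosing either 98% hydrolyzed at 13–23 kg/mol or 99+% at 85–124 kg/mol.
2. Measure the clearing range of the actual batch, and shield it from light that could start curing.
3. Form the shells while cholesteric, warming to roughly 38 °C if needed, and leave them at the production temperature for about 12 hours.
4. Divide the batch and keep half below clearing as the reference. Sharing one PVA grade keeps the stabilizer from confounding the comparison.
5. Take the other half to 43 °C at 5 °C/min, to 45 °C at 1 °C/min, and to 50 °C at 0.3 °C/min, adjusting the endpoint to your measured range so that it clears fully.
6. Bring it down to 25 °C at 3 °C/min.
7. Image both halves at 25 °C under identical illumination, compare how often your matching procedure confuses different shells, and take the better half forward to curing.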